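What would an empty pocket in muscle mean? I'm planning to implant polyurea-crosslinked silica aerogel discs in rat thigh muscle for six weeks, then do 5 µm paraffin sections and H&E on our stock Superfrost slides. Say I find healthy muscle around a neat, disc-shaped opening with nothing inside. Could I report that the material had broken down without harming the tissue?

Best answer: No, an opening alone doesn't show breakdown. This aerogel survives processing and sectioning, but sticks poorly to Superfrost and readily falls off early in staining. Switching to silane or poly-L-lysine won't solve it. Egg albumin-coated glass keeps it attached right through coverslipping.

Pick a block with the disc showing, put alternating sections on Superfrost and albumin, and stain them together. Look before dewaxing and again once coverslipped. If the disc disappears only from Superfrost, your pocket was made on the slide. Recut onto albumin and judge the material there.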